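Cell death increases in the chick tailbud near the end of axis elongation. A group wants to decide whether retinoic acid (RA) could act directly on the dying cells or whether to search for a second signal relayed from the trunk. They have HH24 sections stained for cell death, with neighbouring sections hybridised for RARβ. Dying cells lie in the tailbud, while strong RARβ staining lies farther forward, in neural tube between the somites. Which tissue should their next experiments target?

**1. Most people would first overlay the two stains and pursue a relay from the trunk. Why is that premature?**

The overlay assumes that RARβ would reveal responding tailbud cells. At this stage it stains weakly there, although the tissue expresses Raldh2, has lost the degrading enzyme Cyp26a and releases RA. Strong trunk staining proves only that the probe works. The group could spend months seeking a relay to explain a gap created by their choice of marker.

**2. How should they obtain a map that can support the decision?**

They should probe for Crabp2, which reveals activity in this tissue. Its response elements are DR1/DR2, whereas RARβ uses DR5, although this has not been proven to cause the difference.

First, they should make an antisense probe from the roughly 414-base coding region with short flanks, confirming that the template is not Crabp1. They should stain HH24 embryos, using siblings for Raldh2 and Cyp26a. In medial sagittal, lateral sagittal and transverse sections, they should separately score the mesoderm progenitors and the neural and notochord parts of the chordoneural hinge.

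Next, they should culture matched HH19-22 tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans RA (100 nM), and develop all stains together. Both inhibitory treatments should reduce Crabp2, and RA should increase it. The reductions matter most, because they show that normal expression in this very tissue needs RA.

**3. How does that map determine their next experiment?**

They should compare Crabp2 and cell death on adjacent sections. Overlap makes local action plausible and justifies blocking signalling in the tailbud and then scoring death. It does not prove direct action. A lack of overlap leaves a relay possible without establishing one, since the staining is qualitative and Crabp2 may also miss some responding cells.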